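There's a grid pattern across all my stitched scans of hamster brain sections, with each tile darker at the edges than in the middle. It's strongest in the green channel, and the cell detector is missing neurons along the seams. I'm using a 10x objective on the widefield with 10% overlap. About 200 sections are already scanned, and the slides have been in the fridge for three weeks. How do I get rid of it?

That's uneven illumination (vignetting), and you can very probably fix it without rescanning, by flat-field correcting the raw tiles and stitching again.

I'd use the BaSiC plugin in Fiji:

- Export unstitched tiles at their original bit depth, and pool a few hundred from several sections scanned with the same settings, mostly filled with tissue.
- Estimate a separate flat field for each channel, starting with the automatic settings and baseline drift correction off. It should look smooth, with no anatomy visible.
- Apply that profile to every tile from that setup, then restitch with linear blending.

Try three sections first, comparing detections with hand counts at the seams and tile centres. Retune the detector's threshold on the corrected images before running all 200.

If the grid persists, its appearance tells you why:

- Smooth shading suggests a poor estimate. Image a uniform fluorescent slide with the same optics, take the median of about 20 positions, and subtract a dark frame from both this and your tiles. Then divide the tiles by the normalised flat.
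- Sharp dark strips, only on sides overlapping an earlier tile, mean bleaching. Stitch using the first exposure of each overlap.
- Blurred or doubled cells mean soft edge focus or stitching errors, so check the raw tiles.

If you only have stitched images, check whether the native files still contain the tiles. Failing that, divide by a heavily blurred copy or use local thresholding, which helps detection but isn't suitable for measuring intensity.

Rescan only if edge cells are lost in noise. Three weeks in a dark fridge is usually fine. Align the lamp, open the field diaphragm past the camera's view, crop to the central sensor area and use 15 to 20% overlap with shading correction on.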